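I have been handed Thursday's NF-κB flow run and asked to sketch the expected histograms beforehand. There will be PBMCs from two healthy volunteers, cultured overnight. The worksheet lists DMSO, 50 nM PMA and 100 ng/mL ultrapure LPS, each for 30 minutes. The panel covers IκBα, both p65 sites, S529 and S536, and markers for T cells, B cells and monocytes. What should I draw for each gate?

The T cell sketch needs the most thought. With no ionomycin on the worksheet, my instinct is to leave a big IκBα-high peak. But I learned that rule from cytokine staining. Here I only need protein kinase C to turn on IκB kinase, and PMA does that unaided. I will draw essentially every T cell responding, with IκBα moving left and both phospho-p65 signals moving right.

B cells get the same PMA drawing, while monocytes stay near DMSO. For LPS I reverse it, with a strong monocyte shift and stationary lymphocytes. I therefore need both stimuli for each volunteer.

On Thursday I will overlay each gate on its own DMSO histogram and ask whether the whole peak moved. Overlapping tails need not mean nonresponders. A substantial T cell peak remaining at baseline would send me to the PMA aliquot, the bath thermometer and the fixation step.

The basis for these sketches is fairly slim, so I will use spare cells on Wednesday to see how far each marker actually moves.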